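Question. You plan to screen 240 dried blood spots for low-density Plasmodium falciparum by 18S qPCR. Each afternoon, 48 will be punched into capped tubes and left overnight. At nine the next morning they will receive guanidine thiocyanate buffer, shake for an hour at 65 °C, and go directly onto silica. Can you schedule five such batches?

Model answer. The timetable includes a long wait, which matters if it extends a treatment. Processing beyond an optimum can reduce the wanted product, but only while the sample is actually being processed. For these specimens, a night in hot lysis buffer can make scarce parasite DNA undetectable, even as human DNA recovery improves.

Here, however, the buffer arrives in the morning. The punches spend the night dry, so lysis lasts only one hour, which suits a short qPCR target. Schedule all five batches as proposed, punching in the afternoon and then lysing, binding, washing and eluting the next day.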